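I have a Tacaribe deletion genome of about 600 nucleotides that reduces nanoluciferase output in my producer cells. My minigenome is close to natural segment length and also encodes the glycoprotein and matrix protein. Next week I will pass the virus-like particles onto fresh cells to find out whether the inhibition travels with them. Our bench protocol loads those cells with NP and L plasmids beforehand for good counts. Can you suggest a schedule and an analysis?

Omit the NP and L plasmids from the cells that will answer your question. Those good counts can come at the cost of the effect itself, because surplus nucleoprotein and polymerase largely cover up inhibition in this system. Relief of competition is the probable cause, although the evidence is limited.

On day 0, transfect producers with and without the deletion genome, plus a control lacking L. Use NP and L amounts at which halving both clearly reduces output.

On day 3, share each supernatant between plain cells and cells prepared by your bench protocol. Add a dilution series of control supernatant to plain cells, and save particles for measuring both RNAs.

On day 6, read nanoluciferase. Rely on the plain cells if their control is comfortably above the no-L background and drops with dilution. Express each deletion-genome reading as a fraction of the control in the same cell condition. A reproducible fraction below one in plain cells shows carryover, even if the loaded cells stay near one.

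To distinguish poorer delivery from ongoing competition, follow up with matched minigenome input.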